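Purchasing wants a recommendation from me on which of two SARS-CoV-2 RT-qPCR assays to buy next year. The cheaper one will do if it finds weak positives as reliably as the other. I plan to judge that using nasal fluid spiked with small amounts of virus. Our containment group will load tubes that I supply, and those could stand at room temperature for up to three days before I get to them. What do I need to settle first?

My recommendation depends on the weak positives still being detectable when I test them. If my handling pushes them below both assays' limits, I'll learn nothing about which to buy. Pipetting straight from Hanks-based medium is a poor shortcut, since anything over about 1 μL inhibits BEARmix reactions.

I'll supply tubes already holding 1 mL of water with proteinase K at 0.4 mg/mL. Dilute enzyme keeps working in water for upwards of two weeks at room temperature, so I can fill them before the handover. Viral RNA in spiked nasal fluid survives three days in that solution, which covers my wait.

Prefilling also lets me leave the caps on through 30 minutes at 37°C and 30 minutes at 75°C, under containment. Inactivation in nasal fluid needs local confirmation, so until then I'll handle the contents as infectious.

For the best sensitivity, I'll extract 140 μL into a 40 μL eluate by day three. I'll run both assays on the same eluates and recommend the cheaper one if it detects the low spikes as reliably.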